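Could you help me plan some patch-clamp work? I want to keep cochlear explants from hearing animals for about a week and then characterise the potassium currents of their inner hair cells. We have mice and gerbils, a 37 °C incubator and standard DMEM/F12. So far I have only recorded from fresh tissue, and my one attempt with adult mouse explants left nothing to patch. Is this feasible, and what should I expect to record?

It is feasible with apical coils from gerbils aged 18–24 days, whose inner hair cells stay recordable for at least eight days. Keep them on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum, and ampicillin.

Do not expect survivors to resemble fresh cells. Millimolar calcium closes most resting transducer channels, removing a depolarising current that maintains maturity. In standard medium, fast BK current should disappear by about day 5, leaving a large, slow delayed rectifier. The immature inward rectifier, I_K1, returns and reaches about 100 pA by day 8.

To retain more BK, buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking the concentration in your medium.

Measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV. Subtract that from the current at 160 ms to obtain the delayed rectifier. Look for I_K1 with hyperpolarising steps from −64 mV. These timings rest on few cells, so follow both media over several days alongside fresh tissue.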